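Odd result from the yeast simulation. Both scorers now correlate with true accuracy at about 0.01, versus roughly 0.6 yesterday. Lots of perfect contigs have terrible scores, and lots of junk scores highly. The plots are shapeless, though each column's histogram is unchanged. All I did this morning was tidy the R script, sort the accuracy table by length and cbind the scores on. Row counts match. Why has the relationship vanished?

You sorted the accuracy table but not the scores, and cbind joins by position, so contigs received each other's scores. That destroys both correlations while preserving histograms and row counts.

- Reload the original tables and join by contig ID, using your own column name: `merge(accuracy, scores, by = "contig_id", all.x = TRUE)`. Do this for each scorer, then sort.
- Check that IDs are unique, the row count is unchanged and no scores are NA. Missing scores often mean that a tool shortened the FASTA headers.
- If the scores have no IDs, cbind them in yesterday's order before sorting.

Both correlations should return to about 0.6 without rerunning the simulation. Regenerate anything you saved from this morning's table.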